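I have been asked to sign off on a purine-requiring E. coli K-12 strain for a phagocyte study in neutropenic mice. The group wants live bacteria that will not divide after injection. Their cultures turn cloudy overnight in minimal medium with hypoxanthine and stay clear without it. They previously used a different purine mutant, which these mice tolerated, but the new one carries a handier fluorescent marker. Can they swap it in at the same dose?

The clear tube argues against revertants, but a mouse is not purine-free. A mutant that gets by on traces could multiply there with its mutation intact, and two mutants in one pathway can need very different amounts. I need to know how little hypoxanthine restarts growth, compared with the strain these mice tolerate.

I will wash both strains twice and inoculate duplicate cultures at zero and in twofold steps from 0.25 to 512 µM, on three separate days. Viable counts will catch growth too slight to cloud a tube. Plotting counts against concentration, I will mark where each strain first exceeds its zero control and where it levels off.

There is no validated safe cutoff. If the new strain starts at low micromolar levels, or far below the old one, I will assume slow growth in mice and recommend keeping the old one. Any swap also needs a four-week pilot at the real dose, with normal controls, serial counts and humane endpoints. Reculturing recovered bacteria with and without hypoxanthine will separate reversion from rescue.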